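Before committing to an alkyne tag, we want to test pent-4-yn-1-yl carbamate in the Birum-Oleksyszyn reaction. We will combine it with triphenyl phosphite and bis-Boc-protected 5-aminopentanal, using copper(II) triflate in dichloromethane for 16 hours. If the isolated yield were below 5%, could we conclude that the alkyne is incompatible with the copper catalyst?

Your test contains a second vulnerable component, a protecting group that acids can remove. When a catalyst may damage one partner, a failed reaction says little about the others.

Here the Lewis acid possibly takes off one Boc, allowing the aldehyde to cyclise. The mechanism is unsettled, but a tiny yield is expected from this aldehyde, and you would be discarding a usable tag.

You could not blame the alkyne. Double Boc protection gives 5% or less, while 5-azidopentanal gives about 60–70% with that same carbamate. Run your test with the azide, washed free of inorganic azide, in a small batch behind a shield, and never distil it. Retain your catalyst and solvent, which fit triphenyl phosphite, but exclude reductants that could trigger cycloaddition. Afterwards, obtain the amine using polymer-supported triphenylphosphine in THF with water for about 72 hours.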